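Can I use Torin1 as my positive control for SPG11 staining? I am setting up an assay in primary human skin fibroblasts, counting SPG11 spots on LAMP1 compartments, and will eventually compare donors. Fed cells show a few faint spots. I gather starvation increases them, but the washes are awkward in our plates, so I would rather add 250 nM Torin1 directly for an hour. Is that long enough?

An hour may well be long enough to remove the spots you have. Use starvation as your positive control.

Both treatments silence mTORC1, but they leave it in different places. Starved cells let it go from lysosomes. Torin1 and rapamycin hold it there, possibly shutting out the Rag-dependent AP-5/SPG11/SPG15 complex. In HeLa cells, these drugs push the complex below its fed level, whereas starvation recruits it. You could end up rejecting a perfectly good antibody.

The competition explanation is tentative, and fibroblasts may differ, so run a pilot plate. Give an hour of vehicle, starvation, 250 nM Torin1 or 200 ng/ml rapamycin, then stain SPG11, LAMP1 and mTOR. Look for diffuse mTOR after starvation and punctate mTOR after either drug. Include an hour of 100 nM wortmannin, which depletes the PI3P the complex needs, to see whether your faint baseline sits above the floor.

Keep one spot threshold, include cells with no spots, and divide each mean count by that replicate's vehicle mean. Ignore overall brightness, because released protein can make cells look brighter.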